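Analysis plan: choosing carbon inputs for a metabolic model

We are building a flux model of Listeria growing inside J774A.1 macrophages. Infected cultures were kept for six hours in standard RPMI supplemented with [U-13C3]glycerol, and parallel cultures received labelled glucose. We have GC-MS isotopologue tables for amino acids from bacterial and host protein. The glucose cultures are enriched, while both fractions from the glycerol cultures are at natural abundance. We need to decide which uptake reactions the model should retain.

The host amino acids are unlabelled too, and standard RPMI contains 11 mM glucose. In this system, even 2.5 mM glucose can abolish labelling from glycerol in both partners while the cultures look healthy. The tracer may never have reached the bacteria, so setting their glycerol uptake to zero could build a false negative into every fitted flux. Successful glucose labelling does not demonstrate glycerol delivery.

1. We will exclude the existing glycerol tables from fitting and leave glycerol uptake open.
2. We will grow fresh macrophages with glucose, wash them at infection, and switch to glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. All later medium changes will be glucose-free. Dialysed serum will serve as an additional, untested precaution.
3. We will harvest at about six hours, because prolonged withdrawal harms these cells. Host viability and bacterial counts will be checked against a glucose-fed infection.
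4. We will analyse host and bacterial protein separately by GC-MS and correct for natural abundance. Percentage 13C excess is 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules with i labelled carbons out of n.
5. We will treat bacterial enrichment clearly above host enrichment as support for direct use. Triply labelled aspartate will carry particular weight, because Listeria makes its own aspartate but can import alanine. A mutant unable to catabolise glycerol should show more than tenfold less labelling. If both fractions remain blank, uptake will stay unresolved.

A positive result will justify retaining the reaction, but will not fix its rate in glucose-fed cells. Withdrawal may increase reliance on glycerol, and unlabelled glycerol from the host escapes detection. Because evidence for the glucose effect is narrow and its mechanism is unknown, we will also run the tracer with glucose in the repeat.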